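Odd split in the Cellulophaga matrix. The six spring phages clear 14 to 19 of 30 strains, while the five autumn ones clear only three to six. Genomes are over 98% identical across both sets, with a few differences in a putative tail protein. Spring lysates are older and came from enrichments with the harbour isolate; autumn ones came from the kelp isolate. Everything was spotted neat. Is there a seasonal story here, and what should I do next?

I wouldn't claim a seasonal story yet, because season is completely confounded with enrichment host and lysate age. My best bet is a host effect. The harbour and kelp isolates may have selected different tail variants, or, if you also propagate on them, given the phages different DNA methylation patterns. Even identical phages grown on different strains can give a split this large. Neat spots add another problem, since high titres, bacteriocins or lytic enzymes can clear a lawn without productive infection. Simple decay is less likely, as it should make the older lysates look narrower.

Start by titring all eleven, adjusting them to about 10^8 PFU/mL and spotting 5 µL of tenfold dilutions on both enrichment hosts and six to eight strains that separate the groups. Include filtrates of both uninfected hosts. Score individual plaques and calculate efficiency of plating. If the split disappears, it came from dose or nonproductive killing.

If it survives, take two or three phages from each season and grow fresh lysates on both hosts where possible, or on one shared susceptible strain. Do this even if the hosts' restriction and modification genes match, since their activity may differ. Test the lysates at matched titres in triplicate, which also removes the age difference. A range that switches after one passage and reverts on passage back points to a non-genetic host effect, possibly methylation, which you can check by comparing modifications in unamplified phage DNA. A range that stays with the phage points to genetics, and you can then repeat the full matrix with lysates from a common host. Keep the original stocks, since passage can select mutants.

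If the split persists on a common host, the tail protein would be your leading candidate, as a few substitutions can change receptor recognition. Check whether its variants track the plaquing pattern, and compare adsorption on a few discriminating strains. Poor adsorption by the autumn phages would support that idea, while normal adsorption without plaques suggests a later block, such as intracellular defence.

To test season itself, enrich water from both seasons on both hosts in parallel, ideally over several dates and more than one year. Such similar phages may represent just two lineages sampled repeatedly, so independent water samples matter more than extra plaques.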